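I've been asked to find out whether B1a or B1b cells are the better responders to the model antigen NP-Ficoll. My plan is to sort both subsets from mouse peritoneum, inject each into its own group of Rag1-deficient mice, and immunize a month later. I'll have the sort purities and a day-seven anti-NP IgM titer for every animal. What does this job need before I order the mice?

It needs endpoint cell counts. In some peritoneal transfers, B1a recipients end up carrying B1b cells too, so matching titers wouldn't prove matching responses. Labs differ on this, which is my reason to check with NP-Ficoll. I'll lavage every recipient, split the B1 gate by CD5, and multiply each subset's fraction of live cells by the live cell count. If the sorted phenotypes hold, I'll compare groups directly. If they mix, I'll report titers by population transferred, crediting neither subset from titers or counts alone.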